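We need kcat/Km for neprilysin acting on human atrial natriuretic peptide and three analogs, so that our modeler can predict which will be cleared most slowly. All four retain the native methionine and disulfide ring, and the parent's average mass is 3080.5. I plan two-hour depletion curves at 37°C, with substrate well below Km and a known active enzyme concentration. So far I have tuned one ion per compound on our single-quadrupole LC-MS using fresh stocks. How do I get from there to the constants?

Build each depletion curve from unmodified and oxidized full-length peptide added together. Oxidized material is still uncleaved and can approach half the pool within two hours. Leaving it out would inflate kcat/Km, especially for your most resistant analog, and could reorder the candidates.

Do not substitute subtraction of an enzyme-free rate. The enzyme preparation may itself influence oxidation. That possibility rests on little evidence and has no established cause, so let each aliquot show how much occurred.

1. Put a stable internal standard, such as N,N-dimethylbenzamide, in each reaction. Withdraw time zero before adding neprilysin, and mix every aliquot with an equal volume of 0.5 M EDTA. Digest angiotensin II alongside to confirm activity.

2. Acquire full scans of the earliest and latest aliquots, looking for oxygen additions and cleavage products.

3. Monitor every full-length form at m/z = (M + 15.999n + 1.007z)/z, where M is average mass, n is added oxygens and z is charge. For your parent at charge 5, n = 0, 1 and 2 give 617.1, 620.3 and 623.5. Keep the same abundant charge states throughout.

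4. Integrate the forms separately, as sulfoxides usually elute sooner. A cut inside the ring adds 18 Da, which your instrument could confuse with 16 Da. Reduce doubtful samples and exclude any species that splits.

5. Total the full-length areas across charge states and divide by the internal standard area to obtain R(t). If R drifts as oxidation rises, calibrate with deliberately oxidized peptide and divide each area by its relative response.

6. Where R falls and products accumulate, fit R(t)/R(0) = exp(−kt), then calculate kcat/Km = k/[E]. A flat curve supports only an upper limit. Loss without products calls for checking adsorption or other modifications.

Give your modeler the oxidized fractions too. Where they are substantial, label the constants as apparent values for the mixture, and explain that surviving peptide may have reduced potency.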